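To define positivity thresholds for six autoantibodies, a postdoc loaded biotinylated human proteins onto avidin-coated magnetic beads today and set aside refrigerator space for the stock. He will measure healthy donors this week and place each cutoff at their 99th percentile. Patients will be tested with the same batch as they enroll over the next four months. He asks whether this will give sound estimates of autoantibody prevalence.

Refrigerating one stock and applying fixed cutoffs assumes that the beads stay constant. Over weeks, avidin-captured antigens can gain or lose signal individually, pushing patients across thresholds in ways that plate-wide normalization cannot undo. He should freeze one-run portions of each region at −80°C today, in standard bead buffer, and use once-thawed beads for donors and patients alike. Support for freezing comes mainly from short-term work with viral proteins, so he should compare frozen and refrigerated beads on positive serum dilutions tomorrow, then chart each antigen's control signal throughout enrollment.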